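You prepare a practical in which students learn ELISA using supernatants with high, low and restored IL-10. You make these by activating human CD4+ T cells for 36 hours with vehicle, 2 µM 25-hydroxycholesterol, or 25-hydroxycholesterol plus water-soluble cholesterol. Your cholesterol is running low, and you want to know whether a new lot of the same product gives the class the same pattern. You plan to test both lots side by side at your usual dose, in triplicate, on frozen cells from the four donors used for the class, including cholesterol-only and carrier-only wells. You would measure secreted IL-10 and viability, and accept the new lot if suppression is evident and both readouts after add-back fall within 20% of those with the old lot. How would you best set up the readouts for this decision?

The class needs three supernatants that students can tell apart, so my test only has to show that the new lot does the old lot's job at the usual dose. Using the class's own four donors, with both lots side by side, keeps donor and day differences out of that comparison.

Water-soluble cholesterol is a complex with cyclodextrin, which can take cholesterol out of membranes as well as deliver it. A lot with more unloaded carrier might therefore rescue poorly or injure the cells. Either fault would appear in what I already plan to measure, as lower IL-10 or lower viability than with the old lot, and the cholesterol-only and carrier-only wells would help explain it. Requiring evident suppression also prevents a lot from passing when there was nothing to restore.

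Do I need to know how the add-back works? These wells cannot tell me whether it supplies missing cholesterol or counteracts the oxysterol in some other way. But I am making no claim about that. The students receive only supernatant, and the same IL-10 concentration gives them the same exercise whatever produced it. Transcript or sterol measurements would not change which lot I use.

I will keep the readouts as planned, measuring secreted IL-10 at 36 hours with the class ELISA and viability from the same wells. Each donor's samples will share a plate, so that plate differences cannot pass for lot differences, and I will dilute them to fall within the standard curve. If suppression is evident and both add-back readouts are within 20% of the old lot's, I will accept the new lot.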